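Seeing malaria parasites release male gametes in glucose-free medium, a hasty observer would decide that the process needs no glucose. It does, but the customary 10% serum carries enough to satisfy it. The requirement emerges when serum is cut to about 0.1%.

Medium can likewise pre-empt a drug test. Platelet lysate, through an unidentified ingredient, can turn on interferon signalling in glioblastoma cells, which probably makes stimulating compounds look feeble. In both cases, the control has already received what the experimenter meant to withhold.

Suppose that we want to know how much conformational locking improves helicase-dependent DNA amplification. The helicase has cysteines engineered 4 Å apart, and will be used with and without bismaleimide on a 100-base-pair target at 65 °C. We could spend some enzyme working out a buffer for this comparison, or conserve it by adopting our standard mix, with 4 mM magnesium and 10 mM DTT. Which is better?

Here the unplanned source lies within the protein. Neighbouring cysteines can oxidise to a disulfide, providing a lock much as serum provides sugar. Both reactions could then amplify well, and locking would be judged needless. Unlike a supplement, this source cannot be diluted away, so it must be opened and held open.

Working out the buffer is worth the enzyme. In the one helicase for which there is evidence, untreated mutant still drives amplification in 10 mM DTT, probably through a disulfide, and is inhibited above about 50 mM. Chemically crosslinked enzyme is barely affected. Test both preparations, with wild type, at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Plot untreated activity over crosslinked activity, select the first concentration on the low plateau, and include it in both amplification mixes.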